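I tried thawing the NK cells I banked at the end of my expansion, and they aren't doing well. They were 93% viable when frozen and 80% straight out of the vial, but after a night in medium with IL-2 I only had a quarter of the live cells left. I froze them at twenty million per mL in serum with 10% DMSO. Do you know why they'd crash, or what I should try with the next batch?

This looks like delayed apoptosis after thawing, which is common in expanded NK cells. Damaged cells still exclude dye straight out of the vial and die over the next day, so the 80% overstated your recovery. Your freezing medium and density are both reasonable. I'd work on these, in order:

1. Freeze earlier. Cells at the end of an expansion often tolerate freezing poorly, so bank them while they're still growing quickly, usually around days 10 to 14, a day after feeding.
2. Tighten the freeze. Use cold freezing medium and start cooling within about ten minutes, since DMSO exposure adds up in big batches. Cool at 1°C per minute and move the vials to liquid nitrogen the next day.
3. Thaw gently. Warm at 37°C until a sliver of ice remains, dilute slowly into ten volumes of warm medium with serum, and spin at 200 to 300 g for five to ten minutes. Add DNase if they clump.
4. Support the recovery. Plate at one to two million per mL with at least the IL-2 dose used in expansion, or try 10 ng/mL IL-15, because these cells are very cytokine dependent.

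You can narrow it down now by thawing one vial and splitting it between your current conditions and higher IL-2 or IL-15. Count absolute live cells at 0, 4 and 24 hours, with annexin V at 4 hours. If cytokine rescues them, your bank is usable as it is. If every condition crashes, the damage probably happened at or before freezing, so compare two harvest days next time, and your mix against CryoStor CS10. Test a vial before relying on the bank.

Even a good batch may lose 30 to 50% overnight, so freeze at least twice what you need. If recovery stays poor, restimulate the survivors with feeders for a week, or bank early and finish the expansion after thawing.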